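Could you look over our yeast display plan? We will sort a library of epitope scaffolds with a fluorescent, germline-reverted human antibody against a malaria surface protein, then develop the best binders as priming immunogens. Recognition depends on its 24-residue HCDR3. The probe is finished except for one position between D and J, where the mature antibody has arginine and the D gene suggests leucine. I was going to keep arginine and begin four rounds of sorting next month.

Settle that residue first, or sorting may enrich scaffolds that need an arginine few vaccinees' precursors carry. Leucine may be unrepresentative too, because everyone generates their own junctions. In deep repertoires from several malaria-unexposed donors, find long HCDR3s sharing your reverted D-through-J stretch, with identical spacing, any V-D junction and any residue at that position. Count clonotypes once per donor, and build the probe with the commonest residue, even if staining suffers. Confirm that it leads across donors. Evidence for this approach is limited, so test the selected scaffolds against varied natural junctions.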